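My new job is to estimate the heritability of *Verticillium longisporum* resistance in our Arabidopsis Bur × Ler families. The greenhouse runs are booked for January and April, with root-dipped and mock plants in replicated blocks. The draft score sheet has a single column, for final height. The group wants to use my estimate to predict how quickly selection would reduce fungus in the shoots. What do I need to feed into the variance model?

More colonised families of this cross tend to be less stunted in winter and spring, and the traits map to different loci. I suspect development time connects them, as slow families are more stunted but less colonised. A heritability for stunting would therefore describe the wrong trait. I need three records: the percentage of shoot tips yielding fungus on agar at first silique maturity, inoculated over mock height, and days to maturity in mocks. I will estimate each heritability separately and, unless stunting rises strongly with colonisation, base the prediction on plating alone.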